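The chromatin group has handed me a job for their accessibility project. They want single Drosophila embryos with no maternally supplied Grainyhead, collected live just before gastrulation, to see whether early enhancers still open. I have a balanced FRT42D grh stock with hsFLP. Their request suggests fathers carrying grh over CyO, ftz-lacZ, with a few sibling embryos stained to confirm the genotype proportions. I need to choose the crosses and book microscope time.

I can't use the common 2R ovoD chromosome, since it is lethal over grh, probably because its insertion disrupts the gene. I'll heat-shock larvae carrying hsFLP and grh over FRT42D ubi-GFP, mate the resulting females to non-GFP males, and pick dark embryos before lysis. Most eggs will glow, so I'll book long sessions.

The sibling stain could mislead us, because ftz-lacZ may be undetectable without maternal Grh. Missing stripes wouldn't prove zygotic loss. Since they only need maternal depletion, I'll propose wild-type fathers.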